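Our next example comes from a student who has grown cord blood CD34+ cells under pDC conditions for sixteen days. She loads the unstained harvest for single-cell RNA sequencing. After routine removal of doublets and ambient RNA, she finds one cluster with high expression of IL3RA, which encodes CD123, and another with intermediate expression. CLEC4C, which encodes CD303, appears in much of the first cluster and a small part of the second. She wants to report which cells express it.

She can go ahead with the ordinary analysis. You might hesitate over that second cluster, because in flow cytometry of these cultures, CD123-intermediate cells can appear CD303-positive simply by holding on to the detection antibody, probably through CD64. In that setting you would add human IgG together with a commercial Fc blocker and see whether the signal survived.

But look at how her measurement was made. The cells were unstained, and she counted transcripts. An Fc receptor cannot generate sequencing reads that map to CLEC4C, so a blocking comparison has nothing to test here.

For each cluster, she should divide the number of cells with detected CLEC4C by the number that passed quality control, and show normalized expression beside that fraction. As with any single-cell dataset, she should note that detection depends on sequencing depth and that a zero does not prove absence. If she goes on to name the clusters, she will use several genes, such as TCF4, IRF7 and LILRA4. The CLEC4C-positive cells in her intermediate cluster stay in the table as measured.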